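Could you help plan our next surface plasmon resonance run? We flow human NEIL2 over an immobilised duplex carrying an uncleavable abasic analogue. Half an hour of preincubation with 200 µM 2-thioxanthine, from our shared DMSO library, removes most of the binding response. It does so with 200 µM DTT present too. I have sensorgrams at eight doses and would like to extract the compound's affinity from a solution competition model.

Hold off on that fit, which assumes reversible binding. NEIL2 needs its zinc finger to grip DNA, and your preincubation may be oxidising it. DMSO stocks of this compound can accumulate a reactive disulfide, against which matched DTT offers only modest protection.

1. Analyse the library sample by LC-MS, looking for a species at twice the parent mass minus 2 Da. Repeat your injections with freshly dissolved, reduced compound without DMSO, matching the running buffer. Losing the effect would implicate the stock.
2. Repeat the original preincubation with 1 mM TCEP, a fivefold excess.
3. Off the chip, combine 5 µM NEIL2, 100 µM of the zinc dye PAR and your working dose, omitting EDTA. Record absorbance at 500 nm for an hour against blanks and zinc standards. Fit A(1 − exp(−kt)) and compare k with DTT, TCEP and neither.
4. Check that DNA binding declines as zinc emerges, since that link is poorly established at low doses.
5. Examine the protein by non-reducing mass spectrometry. An internal disulfide subtracts 2 Da, and a mixed one adds the thione's mass minus 2 Da.

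If oxidation is confirmed, report inactivation rates and stock composition in place of an affinity.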